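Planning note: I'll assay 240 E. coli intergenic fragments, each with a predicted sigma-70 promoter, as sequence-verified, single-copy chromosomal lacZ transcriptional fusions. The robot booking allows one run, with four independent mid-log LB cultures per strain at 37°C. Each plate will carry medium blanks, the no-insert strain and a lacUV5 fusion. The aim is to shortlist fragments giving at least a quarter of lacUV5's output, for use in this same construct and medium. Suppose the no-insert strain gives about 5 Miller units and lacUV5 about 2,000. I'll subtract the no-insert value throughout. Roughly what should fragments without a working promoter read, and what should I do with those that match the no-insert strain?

We can start with what a fragment lacking a promoter leaves us: the same lacZ, translation signals and chromosomal position as the no-insert strain. We therefore expect roughly 5 Miller units, or about zero after subtraction, with some small negative values from noise. An insert could block a little upstream readthrough or supply a weak accidental start site, so raw readings from near zero to a few tens would be unsurprising.

Now we compare that with the cutoff. Corrected lacUV5 output is 1,995, and a quarter of that is about 499, or 504 before subtraction. This is a hundred times background. Even if the no-insert strain misrepresented a fragment's true baseline severalfold, we would not confuse an inactive fragment with a useful one.

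Could a strong promoter nevertheless read 5? A fragment might carry one followed by a terminator, or an operator that keeps it repressed in mid-log LB. Its transcript might also fold over the lacZ ribosome binding site. Any of these would make us wrong to declare that the fragment contains no promoter. But we are choosing fragments for this same construct and medium, where the same terminator, repressor or fold would act again. The low reading would still correctly predict that the fragment is of no use to us.

That leaves technical false negatives, which matter with only one run. Sequence verification covers wrong inserts, and single-copy integration removes plasmid loss and plasmid copy number variation. The lacUV5 fusion on each plate would expose failed lysis or substrate, while four independent cultures make it unlikely that a stray bad well could hide a hundredfold signal.

We thus run very little risk of discarding a useful fragment, and can go ahead as planned. Those matching the no-insert strain get recorded as having no detectable activity under these conditions and left off the shortlist, with no follow-up needed.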